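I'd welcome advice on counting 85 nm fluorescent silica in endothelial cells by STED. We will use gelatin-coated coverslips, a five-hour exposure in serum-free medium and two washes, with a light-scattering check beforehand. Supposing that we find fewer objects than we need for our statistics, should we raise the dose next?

A low object count need not mean little material, because things that adhere to each other register only once. Purified gene delivery particles, for instance, cluster and are sized as large individuals, probably because they have lost the serum proteins that kept them apart. Your silica could also be bunching, so that you underestimate uptake, and adding more could worsen it.

On lung cells without serum, silica can form micrometre-sized agglomerates that swamp STED detectors and block segmentation, despite reassuring suspension measurements. I suspect the same for your cells, but it needs checking. Try about 50 µg/mL, freshly diluted in 10% serum, beside your planned condition. Image both coverslips, and adopt the serum exposure for counting if it gives discrete spots without surface clumps.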